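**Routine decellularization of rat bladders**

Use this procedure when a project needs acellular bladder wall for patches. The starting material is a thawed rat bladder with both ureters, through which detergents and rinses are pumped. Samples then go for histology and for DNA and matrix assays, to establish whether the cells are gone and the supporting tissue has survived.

A hasty inspection would pass a plump, pale bladder as clean. Yet one that fills and empties through the urethra keeps two to three times more DNA than one drained freely, and loses much of its collagen and glycosaminoglycan.

1. Cut away the apex before starting, to give fluid an unrestricted exit.
2. Pump through both ureters, clearing or enlarging the cut at any sign of swelling, because filling thins the wall.
3. If nuclear material remains, examine the outflow before prolonging treatment, because more detergent compensates poorly for bad drainage.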